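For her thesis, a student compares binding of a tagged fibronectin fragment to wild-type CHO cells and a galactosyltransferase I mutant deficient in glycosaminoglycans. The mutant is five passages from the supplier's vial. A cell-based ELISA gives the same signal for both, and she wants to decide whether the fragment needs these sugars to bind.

Stain both lines for heparan sulfate (HS) at the assay passage, and inspect them by flow cytometry before deciding.

1. Why is passage five no assurance? HS-positive cells can be present on delivery and predominate within weeks. How commonly is unknown, so each stock needs checking.

2. How could the ELISA mislead? It averages all cells, so a mutant culture full of HS producers mimics the parent even when binding requires HS.

3. What if the culture is mixed? She should subclone at 0.5–1 cell per well, then retest a verified negative clone against a positive sibling.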